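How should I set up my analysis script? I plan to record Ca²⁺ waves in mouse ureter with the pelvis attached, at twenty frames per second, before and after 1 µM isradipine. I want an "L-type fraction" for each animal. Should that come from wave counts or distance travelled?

Either metric would equate a drug's effect with its target's contribution. When an inhibitor reaches a connected process, the difference contains both. Streptomycin blocks chloroplast protein synthesis in leaves, yet also slows protective pigment removal, probably indirectly.

Isradipine also inhibits T-type channels, and the attached pelvis drives your waves, so I suspect your fraction would be too high.

In mouse pelvis, 1 µM isradipine abolishes detectable waves, possibly with help from T-type block. Equimolar nicardipine spares them, possibly because L-type Cav1.3 is less sensitive. Check your preparation with both, plus T-type-selective TTA-A2 and vehicle, in tenfold increments from 1 nM to 10 µM. Have the script plot frequency and distance against concentration for each drug, and label any isradipine-only effect "isradipine-sensitive".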